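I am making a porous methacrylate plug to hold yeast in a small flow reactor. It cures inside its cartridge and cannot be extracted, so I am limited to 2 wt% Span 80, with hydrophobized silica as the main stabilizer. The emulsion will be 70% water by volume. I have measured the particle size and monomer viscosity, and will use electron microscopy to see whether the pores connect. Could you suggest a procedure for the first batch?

Dilute the Span 80 in an equal mass of your monomer and add it just before the last water portion. Disperse the silica first, shake in two thirds of the water, add the surfactant, then shake in the rest. A centrifugal mixer may fail to emulsify this mixture.

Premixing surfactant with silica can prevent a stable emulsion, while adding so little after all the water can leave pores closed. Results vary between labs and your chemistry may behave differently, so try all three timings at equal dose and look for windows between pores.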